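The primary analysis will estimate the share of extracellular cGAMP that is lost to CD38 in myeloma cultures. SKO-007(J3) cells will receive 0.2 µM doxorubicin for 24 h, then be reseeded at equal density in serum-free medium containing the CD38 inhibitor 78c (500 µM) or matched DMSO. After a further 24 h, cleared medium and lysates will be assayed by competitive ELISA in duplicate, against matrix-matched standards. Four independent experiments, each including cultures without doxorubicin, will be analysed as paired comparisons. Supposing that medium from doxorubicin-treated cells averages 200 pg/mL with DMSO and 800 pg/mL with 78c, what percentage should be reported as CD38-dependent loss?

The arithmetic gives me (800 − 200)/800, or 75%, but that represents CD38-dependent loss only if 78c stops removal while leaving cGAMP production and release unchanged.

So I compare the dose with the potency. The compound inhibits CD38 at roughly 10 nM, and 500 µM is some 50,000 times higher, with no serum to bind it. Even 10 to 20 µM would be a generous excess, and this is 25 to 50 times more again. CD38 inhibition saturated long before, so the extra drug can only add other effects. At roughly 0.2 mg/mL, this lipophilic compound may also precipitate. A 10 to 50 mM stock would bring 1 to 5% DMSO, and matching that does not control for injury from the compound itself. After 24 hours in serum-starved, doxorubicin-damaged cells, I think altered transport or leakage is likely.

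Could that be large enough? The two readings correspond to about 0.3 and 1.2 nM, a difference of roughly 0.9 pmol per mL. If I assume a million cells per mL, with 1 to 2 µL of total cell volume, that equals a single release of roughly 0.5 to 1 µM intracellular cGAMP, or a smaller pool continually replenished over the day. Changed release could therefore explain much of the difference. Toxicity could also suppress synthesis, so I cannot even treat 75% as an upper bound. Lysates help, but an endpoint pool does not measure these fluxes, and cultures without doxorubicin have little cGAMP to leak.

I would report no CD38-dependent percentage from this design, only fourfold more extracellular cGAMP with 500 µM 78c. I would check whether 500 nM was intended, then titrate from about 10 nM to a few micromolar, measuring viability and LDH release. A plateau in intact cells, supported by CD38 knockout and the disappearance rate of added cGAMP, would justify a percentage.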